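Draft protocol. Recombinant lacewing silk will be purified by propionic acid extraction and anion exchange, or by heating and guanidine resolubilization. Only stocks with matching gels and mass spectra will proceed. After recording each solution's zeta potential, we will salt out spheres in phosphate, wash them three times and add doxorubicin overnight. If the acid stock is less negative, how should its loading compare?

Comments. Acid cleavage is the obvious concern, but matching mass spectra would exclude it. More troubling is that the forecast concerns an assembly and rests on its loose parts. Processing can alter how chains pack, and so which groups face outward.

Here the reading comes from dissolved silk, while the drug meets spheres, so you could reject the better carrier. Acid-purified silk can be less negative in solution, yet give spheres twice as negative that load about 1.7 times as much doxorubicin. That evidence is preliminary, and for lacewing silk it is only grounds for checking.

1. Form both sets together, using one volume of silk to ten of 2 M potassium phosphate, pH 8.
2. Measure sphere zeta potential in 10 mM NaCl, and choose by measured drug uptake.
3. If the acid spheres are too large or porous, try precipitating the stock and redissolving it in 6 M guanidine thiocyanate. Dialyze, make new spheres and remeasure charge and loading.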